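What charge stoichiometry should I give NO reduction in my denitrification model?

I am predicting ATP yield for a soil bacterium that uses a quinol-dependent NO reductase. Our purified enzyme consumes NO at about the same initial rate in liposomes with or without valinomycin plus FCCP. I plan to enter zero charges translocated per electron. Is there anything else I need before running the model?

People usually read an unchanged rate as electroneutrality, but valinomycin can inhibit this type of enzyme and hide real stimulation. Your zero could therefore understate ATP yield.

Using detergent-solubilised protein, measure f = rate with ionophore / rate with solvent for each compound and the mixture. Repeat the liposome assay using only a protonophore with f near 1. Calculate uncoupled rate / coupled rate at matching NO, around 5–10 µM, since excess substrate can selectively slow uncoupled vesicles. Meanwhile, model both possibilities. Even clear stimulation supports charge movement without fixing its stoichiometry.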